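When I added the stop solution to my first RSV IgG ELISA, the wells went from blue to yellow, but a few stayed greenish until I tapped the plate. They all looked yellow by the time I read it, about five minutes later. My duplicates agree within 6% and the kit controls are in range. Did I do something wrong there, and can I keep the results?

You did nothing wrong, and you can keep the results. The green was simply a mixture of blue and yellow in wells where the acid hadn't yet spread through the liquid. Tapping the plate finished the mixing, which is exactly what you should do.

Those wells may have developed for a few extra moments, but duplicates within 6% and controls in range suggest it made no meaningful difference. Reading at five minutes is also comfortably within the usual window, which is around 30 minutes for many kits. Go ahead and calculate your results as the insert describes.

Next time, add the stop solution in the same order and at the same pace as the substrate, so every well gets the same development time. Then tap the frame gently, or use the reader's shake setting for about five seconds. Before reading, check that the wells are evenly yellow and free of bubbles, which can distort the absorbance.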